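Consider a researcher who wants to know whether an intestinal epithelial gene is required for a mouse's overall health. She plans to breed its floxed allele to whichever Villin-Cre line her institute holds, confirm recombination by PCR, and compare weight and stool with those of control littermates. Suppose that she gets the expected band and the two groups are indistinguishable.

Question 1. Is the gene dispensable?

She cannot tell. Complete intestinal Lsd1 deletion with JAX 021504 causes poor weight gain and usually diarrhea in mice, yet patchy knockouts can look healthy.

Question 2. What should she examine?

She should stain small intestine and colon beside Cre-negative littermates, seeking crypts that retain the protein, which PCR overlooks.

Question 3. Which driver should she use?

Results differ between labs, so she should compare hers alongside a fully deleting one, with littermate controls, tracking weight and stool from 2 to 12 weeks. Her default should be one that staining shows deletes completely.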